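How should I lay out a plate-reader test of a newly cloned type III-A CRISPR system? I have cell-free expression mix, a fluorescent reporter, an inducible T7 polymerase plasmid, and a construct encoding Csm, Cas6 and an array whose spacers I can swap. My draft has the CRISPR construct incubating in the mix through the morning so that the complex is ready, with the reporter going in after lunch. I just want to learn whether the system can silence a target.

The morning incubation is the part to change. Put all the plasmids in together. Letting the effector accumulate first improves repression by type I-E Cascade, but with Csm it can remove the signal entirely, so you could discard an active system. Csm might struggle to keep up with new transcripts in aging extract, although that idea is untested.

1. Choose several spacers complementary to early parts of the reporter mRNA, because a late site may give nothing even with an active complex. Avoid anti-tags, the target flanks that pair with the crRNA's repeat-derived tag and block Cas10 activation. These design preferences are provisional.
2. Make a nontargeting guide as your reference and a template-strand guide to check RNA specificity.
3. At time zero, assemble 12 µL reactions containing mix, 1 nM CRISPR construct, 0.5 nM reporter, 0.2 nM polymerase plasmid and 0.5 mM IPTG. Prepare mix alone as a blank.
4. Load two 5 µL wells from each reaction. Begin reading at once and continue for 16 hours at 29°C.
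5. Compute (targeting − blank)/(nontargeting − blank) at the endpoint. Run three independent experiments and compare conditions by Welch's t-test. Expect the template-strand value to be close to one.

If nothing represses, call the outcome inconclusive and try other early sites. You could also express a mature crRNA to bypass Cas6, though the benefit is unproven. If you do see repression, it will not tell you whether RNA or DNA was cut, or whether the system works in its own host.

The timing advice has a thin basis in closely related systems without Csm6. Distant systems, shorter waits or replenished mix may behave differently. To check yours, run a working guide on both schedules, each with its own nontargeting control, before adopting any head start.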